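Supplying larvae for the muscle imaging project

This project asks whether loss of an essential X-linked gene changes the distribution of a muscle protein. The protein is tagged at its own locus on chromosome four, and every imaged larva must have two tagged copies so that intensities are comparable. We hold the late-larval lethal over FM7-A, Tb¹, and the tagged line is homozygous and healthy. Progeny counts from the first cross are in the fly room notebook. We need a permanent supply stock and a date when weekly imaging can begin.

1. Allow time for rebalancing before reserving the microscope. FM7-A consists of Ts(1), bearing Bar and Tubby, and Ts(4), an unmarked fourth bearing the rDNA and essential X-tip genes. The stock's only breeding males are balancer males, and they die without Ts(4). Selection therefore cannot fix the tag, and larvae with one tagged copy would keep appearing and confound the intensities.

2. Diagram each parent with both pieces to see whether it can exist. Ts(1)/Y; Ts(4)/tag lives, whereas Ts(1)/Y; tag/tag dies. Ts(1)/X; tag/tag females survive, so checking only females is misleading.

3. Move the lethal over an FM7c whose fluorescence can be told from the tag, and then make the tag homozygous. The second step removes Ts(4), which flies with normal X chromosomes tolerate unnoticed. If Tubby sorting is indispensable, introduce Dp(1;f)1187 to provide the X tip, first checking that it does not cover the lethal.

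4. Verify the replacement before adding the tag. Mate balancer females to males homozygous for a recessive fourth-chromosome marker, and backcross their balancer daughters. About half the balancer sons should show the marker. Marked balancer daughters with essentially no marked balancer sons indicate the translocation.

5. Oversize any interim cross of Ts(1)/Y; Ts(4)/tag males to normal females, because tagged daughters have one X tip and reduced survival. Their share of daughters is p = tv/(tv + 1 − t), where t is the tagged share of Ts(1) sperm and v is relative survival. With both at 0.5, screen three daughters for each one wanted.

6. Check that estimate in a small cross, recording each sex separately. The value of v is approximate, t has not been measured, and pairing of Ts(4) with the Y could cut the yield sharply. For N tagged daughters, rear N divided by the lower confidence limit of p.

7. Start imaging once test crosses show that both sexes breed true for the tag, since only then is copy number uniform.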